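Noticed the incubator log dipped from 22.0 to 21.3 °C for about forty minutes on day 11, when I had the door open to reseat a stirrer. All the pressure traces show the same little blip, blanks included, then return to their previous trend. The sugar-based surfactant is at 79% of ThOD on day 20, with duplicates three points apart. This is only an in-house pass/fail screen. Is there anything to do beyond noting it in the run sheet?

No, a note in the run sheet is all it needs. A 0.7 °C dip for forty minutes is too small to matter biologically and stays within the usual 22 ± 2 °C range. Pressure in sealed bottles follows temperature, which explains why every trace moved together and then recovered.

Something like this would do: "Day 11, door opened to reseat stirrer. Temperature fell from 22.0 to 21.3 °C for about 40 min. Transient pressure change in all bottles, including blanks, with no effect on result."

At 79% with duplicates three points apart, you're well clear of the 60% mark. Leave the data as recorded and finish the run as planned.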